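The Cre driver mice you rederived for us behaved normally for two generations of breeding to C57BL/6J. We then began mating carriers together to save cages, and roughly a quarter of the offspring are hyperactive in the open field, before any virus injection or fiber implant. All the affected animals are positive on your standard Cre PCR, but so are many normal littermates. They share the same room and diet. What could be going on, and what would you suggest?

The affected mice are most likely homozygous for the Cre allele. Carrier matings produce one quarter homozygotes, and standard Cre PCR cannot tell one copy from two. A random transgene may have disrupted a gene where it inserted, while a knock-in can reduce expression of its host gene. That is especially relevant if this is DAT-Cre, since reduced dopamine transporter causes hyperactivity. Less likely are toxicity from the doubled Cre dose or an unrelated recessive mutation.

Test zygosity in affected and normal littermates, blind to behavior. Use a PCR that distinguishes the wild-type and inserted alleles if the site is known, or copy-number qPCR or digital PCR if it is not. If hyperactivity tracks with two copies, the allele or something closely linked is responsible. If it does not, suspect a separate mutation, and keep backcrossing or restart from frozen stock.

Either way, go back to breeding carriers to C57BL/6J, choosing confirmed single-copy animals. Housing one carrier male with two wild-type females will recover some of the cage savings. Leave homozygotes out of experiments, and review any data already collected from these litters.

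Before starting surgeries, compare single-copy carriers with Cre-negative littermates in the open field, since a milder effect could have gone unnoticed. If they differ too, switch to an independent driver line.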